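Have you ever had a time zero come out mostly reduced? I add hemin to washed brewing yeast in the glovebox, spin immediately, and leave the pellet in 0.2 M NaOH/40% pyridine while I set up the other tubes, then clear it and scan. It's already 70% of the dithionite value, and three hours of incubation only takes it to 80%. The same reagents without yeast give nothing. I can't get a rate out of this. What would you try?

Your time zero is most likely being reduced while the pellet sits in 40% pyridine. That much probably lyses yeast and releases reductants, whereas 10 to 20% gives a fairly stable signal even in NaOH. I'd try the following, in order.

1. Resuspend pellets in 600 µL of 10% pyridine in 0.2 M NaOH for just 1 to 2 minutes, then spin immediately. Mix 500 µL supernatant with 125 µL PBS and 375 µL of your 40% reagent, giving 20%. Check recovery with dithionite after confirming that sealed scans hold steady for 15 minutes.
2. Extract yeast without hemin both ways, clear the extracts, then add hemin and scan anaerobically every few minutes. A 557 nm peak appearing beyond the extract's own background confirms reduction without intact cells.
3. Once time zero reads mostly ferric (up to about a fifth may still be reduced), sample at 0, 5, 15, 30 and 60 minutes, then hourly, and fit the linear part. Stagger the starts so every tube gets identical handling.

If time zero stays high, switch to a neutral workup. Resuspend pellets in about 20 to 30 µM apomyoglobin (in excess over heme) at pH 7 for ten minutes, spin, and scan sealed. Ferric myoglobin peaks near 409 nm and ferrous near 434 nm. Check recovery, since aggregated hemin transfers slowly. If it's poor, try CO difference spectra of intact suspensions, provided you're approved for the gas.

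If time zero is high even then, reduction during the spin may be real. Use five to ten times fewer cells, chill the samples, and test cell-free supernatant for released reductants. Don't take a rate from the existing rise of 70% to 80%.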